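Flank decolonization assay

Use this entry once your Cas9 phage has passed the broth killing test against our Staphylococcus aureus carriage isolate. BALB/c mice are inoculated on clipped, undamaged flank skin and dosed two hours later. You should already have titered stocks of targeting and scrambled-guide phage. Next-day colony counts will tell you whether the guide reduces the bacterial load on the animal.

1. Mix 10 µL of phage into about 40 µL of sterile, antimicrobial-free hydrogel. Buffer dries in around 15 minutes, probably stalling Cas9 expression even after successful adsorption.
2. Prepare controls identically, because moisture affects growth.
3. Coat the patch and leave it wet, because killing takes hours.
4. Time how long it stays moist, since evidence for this method is limited. If it dries sooner than broth killing occurs, use more gel in every group.
5. If killing fails, check hydration first, because even very high doses can fail on dry skin.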